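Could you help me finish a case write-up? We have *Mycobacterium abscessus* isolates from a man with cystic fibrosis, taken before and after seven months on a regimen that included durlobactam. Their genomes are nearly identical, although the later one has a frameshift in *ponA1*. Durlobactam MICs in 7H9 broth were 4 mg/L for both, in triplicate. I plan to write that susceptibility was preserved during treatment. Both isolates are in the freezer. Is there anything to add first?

Hold that sentence and retest the pair by agar dilution. Losing PonA1 can raise the durlobactam MIC more than sixteenfold on agar while leaving it unchanged in broth. Your frameshift makes resistance likely enough to pursue, and further broth replicates would miss it too.

1. Pour 7H10 agar into 48-well plates with twofold drug dilutions from 1 to at least 128 mg/L, plus drug-free wells.
2. Adjust both isolates and the type strain to an OD600 of 0.05, and spot 15 µL per well.
3. Incubate for five days at 37 °C, validating that temperature locally. Decide beforehand how to score haze and single colonies.
4. Read the lowest concentration without visible growth. The type strain should give about 8 mg/L.
5. Divide the later MIC by the baseline MIC. A rise of fourfold or more, repeated independently, indicates reduced susceptibility.

For now, write that broth testing cannot exclude resistance and that PonA1 loss causes high-level resistance on agar in laboratory strains. That evidence comes from one strain background, the threshold is not a clinical breakpoint, and the effect on treatment outcome is unknown.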